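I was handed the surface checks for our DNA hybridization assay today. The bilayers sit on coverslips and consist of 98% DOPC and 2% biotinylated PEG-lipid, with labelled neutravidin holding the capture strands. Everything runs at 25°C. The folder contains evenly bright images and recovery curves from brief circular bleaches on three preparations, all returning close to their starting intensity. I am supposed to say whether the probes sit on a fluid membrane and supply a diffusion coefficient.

Is there any reason to distrust the plain reading? Complete recovery can mislead when a bilayer is within several degrees of its melting range. There, coupling neutravidin can apparently create tiny gel patches that leave the image smooth and the surrounding fluid connected. That would call for atomic force microscopy before and after coupling, and a fluid standard for comparing diffusion.

But these membranes are DOPC, which melts at around −17°C. We are some forty degrees above that, and shifting the transition by several degrees would change nothing. The ordinary analysis will do.

I'll subtract background, correct for fading during acquisition using an unbleached region, and get the mobile fraction from (final − postbleach)/(prebleach − postbleach). Next I'll measure the spot radius w in the first frame after bleaching, read off the half-time t, and calculate D = 0.224w²/t. The radius deserves the most care because it is squared.

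Then I'll report mobile probes on a fluid bilayer, giving the mean and spread of both quantities across the three preparations.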